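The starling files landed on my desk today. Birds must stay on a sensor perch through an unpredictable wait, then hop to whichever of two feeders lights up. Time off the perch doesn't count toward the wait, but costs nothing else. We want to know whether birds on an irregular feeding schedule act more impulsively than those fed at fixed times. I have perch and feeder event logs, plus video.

What would failing to wait look like? A bird might reach a feeder early, or hop off and straight back. Feeder visits alone would lose that second kind, which in rats is several times commoner and can uncover otherwise hidden group differences. I'll make both primary measures, each counted per trial for each bird, with short and long waits analyzed apart. Long waits are where I'd most expect a gap. I can't assume birds behave like rats, so I'll check on video that brief departures are real aborted trips.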